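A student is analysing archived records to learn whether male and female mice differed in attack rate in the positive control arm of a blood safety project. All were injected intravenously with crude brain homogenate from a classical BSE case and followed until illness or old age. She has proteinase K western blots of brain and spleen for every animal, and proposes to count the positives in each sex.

Start from how a positive arises. The observed attack rate equals the true rate multiplied by d, the probability that an infected mouse blots positive.

After intravenous blood products, especially plasma, d can fall well below one, because disease may be confined to the spinal cord or lack detectable abnormal PrP. Cord immunohistochemistry and lesion scoring are then needed.

These mice, however, received crude classical brain homogenate, which produces disease that standard brain testing detects. With d close to one, she should divide positives by mice tested and compare the sexes as planned.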